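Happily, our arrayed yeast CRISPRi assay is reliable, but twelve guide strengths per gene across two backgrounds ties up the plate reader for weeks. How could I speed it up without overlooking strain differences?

I'd cut to four guides per gene, chosen from your measured curves, then run the full twelve only where the backgrounds seem to differ. Take one guide that barely affects growth, two on the steep part of the curve, and one strong guide. Differences usually appear on the slope, while the outer two catch a background that is much more or less sensitive. That cuts the first pass by two thirds. If every guide impairs growth, include the two weakest and compare them separately, since averaging across strengths can hide a difference that only they reveal.

Test this on your existing data first by choosing four guides from one replicate and seeing how many known differences they recover in another. Use a lenient threshold for follow-up, and also expand any gene whose guides jump straight from healthy to dead, since a difference could sit in the gap. For genes without measured curves, start with six spread across predicted strengths. Keep both backgrounds and their non-targeting controls on the same plate, and retain your biological replicates.

You can also free the reader by growing plates in a separate shaking incubator and reading each briefly every hour or so, after checking one against your continuous protocol. That alone may let you keep all twelve guides. If you have a pinning tool, scanned colony arrays handle many plates at once, though growth on agar can differ. For hundreds of genes, pool the strains within each background and sequence the guides, saving the reader for confirmation.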